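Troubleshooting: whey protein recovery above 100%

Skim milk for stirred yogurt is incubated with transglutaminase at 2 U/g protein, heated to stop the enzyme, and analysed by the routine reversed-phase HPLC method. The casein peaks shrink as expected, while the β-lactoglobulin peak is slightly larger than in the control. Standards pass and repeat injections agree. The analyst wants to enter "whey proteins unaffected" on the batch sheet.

The casein missing from its own peaks is now cross-linked, and some probably elutes beneath β-lactoglobulin. Whey peaks can therefore grow while their monomers disappear. Even exactly 100% recovery could conceal a loss, and another HPLC method may also suffer interference.

Run a dose series, including an identically heated enzyme-free control, on non-reducing SDS-PAGE with milk protein standards. Whey monomer bands that fade with dose indicate modification, regardless of peak size. Until you have that independent evidence, enter the areas with the words "preservation unconfirmed."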